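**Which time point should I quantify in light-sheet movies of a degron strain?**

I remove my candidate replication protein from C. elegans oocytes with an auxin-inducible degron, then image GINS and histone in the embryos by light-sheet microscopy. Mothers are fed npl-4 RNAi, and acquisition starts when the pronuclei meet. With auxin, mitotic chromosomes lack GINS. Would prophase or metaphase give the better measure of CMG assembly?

**Best answer:** Both come too late. However you remove the protein, blocked helicase activation can erase mitotic GINS just as blocked assembly does. Skip the npl-4 feeding and begin acquisition as meiosis II ends. Both blocks delay decondensation of the maternal chromosomes, so measure their GINS against the nucleoplasm during that interval, alongside no-auxin, cdc-45 RNAi and mcm-10 deletion controls. If GINS is missing, as with cdc-45 RNAi, infer failed assembly, given normal licensing and nuclear GINS. If it lingers, as in the deletion, suspect failed activation and check for bound CDC-45.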